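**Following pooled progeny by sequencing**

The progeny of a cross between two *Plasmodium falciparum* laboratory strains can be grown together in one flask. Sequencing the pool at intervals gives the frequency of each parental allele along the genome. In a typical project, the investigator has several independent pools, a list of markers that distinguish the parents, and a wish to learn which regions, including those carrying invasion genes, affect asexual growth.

An allele's change in frequency records its fitness in the medium that fed the pool. Selection near an invasion gene can be strong in human serum and almost invisible in AlbuMAX. Other regions respond mainly in AlbuMAX, or equally in both. A map made with one supplement can therefore omit a major locus, however deep the sequencing.

Divide every pool between 10% non-immune, blood-group-compatible serum and 0.5% AlbuMAX II, and culture the arms concurrently. Use the same base medium and erythrocytes, and keep supplement lots fixed. Already pooled progeny cannot be adapted separately, so sample at the split, allow two cycles for adjustment, and then sample each cycle for seven more. Keep the early samples, because selection also acts during adjustment.

At each marker, regress ln[p/(1−p)] on cycle for each culture, where p is one parent's allele frequency within the reliable range. Report the negative slope for each medium, and test the cycle-by-medium interaction across pools. Confirm differences with another serum pool and erythrocyte donor. Neither map establishes fitness in patients.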